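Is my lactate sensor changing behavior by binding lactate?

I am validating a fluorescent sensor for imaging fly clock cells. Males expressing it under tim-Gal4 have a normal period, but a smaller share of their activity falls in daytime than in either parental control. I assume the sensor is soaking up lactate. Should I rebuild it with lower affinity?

Test unrelated proteins before rebuilding. Driving even these with tim-Gal4 can alter day/night balance while sparing period and rhythm strength, and parental controls cannot show this because they make no driven protein.

Record the sensor alongside driven lacZ and luciferase, matched for background and copy number, plus all parental controls. Compare each fly's (D − N)/(D + N), using mean day and night activity, by ANOVA with Tukey's test. Suspect something particular to the sensor only if it differs consistently from both proteins and its parental controls. If they shift alike, you have no evidence implicating lactate binding.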